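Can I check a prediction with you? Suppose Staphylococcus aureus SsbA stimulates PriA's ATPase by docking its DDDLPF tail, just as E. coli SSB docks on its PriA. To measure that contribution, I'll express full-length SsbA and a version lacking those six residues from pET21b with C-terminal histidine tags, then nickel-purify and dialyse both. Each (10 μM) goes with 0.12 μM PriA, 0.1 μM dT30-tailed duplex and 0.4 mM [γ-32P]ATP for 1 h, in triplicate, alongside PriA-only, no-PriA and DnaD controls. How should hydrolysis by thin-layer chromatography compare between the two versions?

The comparison depends on the full-length protein presenting a functional tail. In E. coli SSB, docking uses the extreme C-terminus: the last phenylalanine sits in a pocket on the partner, while its free alpha-carboxylate pairs with a basic residue. Even short extensions can severely weaken these interactions.

Expression from pET21b with a C-terminal tag typically turns the ending into DDDLPF-LEHHHHHH. The phenylalanine's carboxylate becomes a peptide bond, and eight extra residues must be accommodated at a site shaped for a chain end. Nickel purification and dialysis leave that extension in place. If SsbA docks as proposed, both proteins are therefore defective, one by deletion and the other by masking. Using the same tag on both does not cancel the problem, because it removes the very feature being compared. A concentration of 10 μM might allow some weak residual binding, but is unlikely to restore normal docking.

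A second consideration is that both proteins retain their DNA-binding domains and are in large excess over the 0.1 μM substrate. They could occupy the dT30 tail and alter PriA's DNA-dependent ATPase without docking. This could shift both away from the PriA-only value, probably downwards, but should affect them similarly. The DnaD control can show that PriA is capable of being stimulated, but cannot show that the SsbA tail is functional.

The two versions should thus give about the same hydrolysis, probably near or below PriA alone, even if the docking hypothesis is correct. That result would say nothing about the native tail's contribution. Both should instead be made untagged, with a stop codon before the vector's tag, or with a cleavable N-terminal tag, so that full-length SsbA ends in its own phenylalanine. With those proteins, measured while hydrolysis is still linear, the hypothesis predicts more phosphate release with full-length SsbA than with the deletion.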